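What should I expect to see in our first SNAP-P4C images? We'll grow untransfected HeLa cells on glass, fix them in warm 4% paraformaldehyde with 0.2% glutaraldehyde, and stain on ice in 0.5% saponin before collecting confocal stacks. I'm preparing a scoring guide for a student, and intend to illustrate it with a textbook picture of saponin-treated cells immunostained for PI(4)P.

Your reference picture and your samples will share a target and a detergent, but not a detection reagent. An image records only what its reagent can reveal under those conditions, so its dark regions are an unsafe prediction for any other.

The antibody picture will show mainly plasma membrane. A student taking it as the standard could reject good cells for their internal fluorescence, then prepare digitonin coverslips to find a Golgi pool that was already visible.

Expect a labelled cell outline, a Golgi cluster beside the nucleus and endosomal spots, all in the same cell. With your fixation and cold saponin, recombinant P4C is free of the antibodies' need for separate protocols. That is known from observation, and has no established explanation. Signal inside the nucleus is probably nonspecific.

Use 500 nM probe with 5% BSA for 45–60 minutes, keep the washes cold, and post-fix in 2% paraformaldehyde. Include plasma membrane, Golgi and endosome markers in this first run, and build the guide from your own images, with all three pools marked as expected staining.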